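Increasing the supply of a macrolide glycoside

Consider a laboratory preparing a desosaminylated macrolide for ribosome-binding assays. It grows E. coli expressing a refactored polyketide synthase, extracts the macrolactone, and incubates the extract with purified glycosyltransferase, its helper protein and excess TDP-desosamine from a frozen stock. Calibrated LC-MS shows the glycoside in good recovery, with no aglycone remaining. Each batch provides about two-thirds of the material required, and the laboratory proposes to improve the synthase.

Improve the synthase as proposed. All the available macrolactone becomes product, so the amount made by the culture sets the yield.

This inference needs more care when one cell makes both the polyketide and its TDP-deoxysugar. In that arrangement, the sugar genes can greatly reduce polyketide formation while conversion still looks perfect. One then compares molar output with that of an aglycone-only strain and, if it is much lower, deletes pathways competing for the sugar precursor. Here, however, the sugar is supplied from a stock and attached after extraction. The culture is already an aglycone-only strain, and a later reaction in a tube cannot reduce what it made.

Reasonable first changes are to restore native docking domains where refactoring replaced them and to adjust the expression of an editing thioesterase. Each may add some tens of percent, although the benefit depends on the synthase. Assess every variant beside its parent in three independent cultures. As macrolactone yield rises, scale the enzymatic reaction to keep the sugar donor in excess, and confirm that it still reaches completion.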